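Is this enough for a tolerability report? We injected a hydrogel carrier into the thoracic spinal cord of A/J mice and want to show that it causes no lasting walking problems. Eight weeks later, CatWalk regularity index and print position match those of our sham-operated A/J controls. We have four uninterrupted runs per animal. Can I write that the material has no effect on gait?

Not yet. Healthy A/J mice already have regularity near 50% and unusual paw placement, so mild cord damage could hide in both measures. Test girdle support first: 100 × time on only the front pair or only the hind pair / time analyzed. Test four-paw support second. Average each animal's runs, compare with your shams using two-sided tests, and check the effect of speed. This advice extrapolates from limited contusion evidence, so before claiming safety, check Basso scores and verify that your readout detects a known mild injury in A/J mice.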